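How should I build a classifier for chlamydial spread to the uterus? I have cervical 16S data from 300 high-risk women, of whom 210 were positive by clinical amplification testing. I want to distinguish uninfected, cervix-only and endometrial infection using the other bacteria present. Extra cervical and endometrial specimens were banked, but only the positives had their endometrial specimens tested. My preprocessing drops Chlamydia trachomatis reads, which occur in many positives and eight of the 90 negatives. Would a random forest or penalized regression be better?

Retest those eight women before training either model. Run replicate C. trachomatis qPCR on separately extracted cervical and endometrial specimens, together with blanks and women negative by both diagnostic and sequencing. Your uninfected class probably contains infected women, possibly including some with the very spread you want to predict. The diagnostic's low detection limit does not rule this out, because it cannot detect what sampling left behind.

Then complete the labels as follows.

1. Check plausibility. For prevalence p, clinical sensitivity Se and specificity Sp, the fraction of negatives who are infected is p(1−Se)/[p(1−Se)+(1−p)Sp]. At 70% prevalence and almost perfect specificity, it runs from about 4% at 98% sensitivity to 19% at 90%. Your 9% sits comfortably inside that range.

2. Search all unfiltered libraries for chlamydial variants, using a reference able to name them. Some vaginal databases cannot. Retest any additional discordant women. If blanks hold comparable reads, or reads track heavily infected neighboring wells, contamination remains a leading explanation.

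3. Label confirmed women as infected, and decide their endometrial status from the endometrial specimen. Do not default them to cervix-only. Anyone unresolved at that site can contribute to an infected-versus-uninfected model, but must be omitted from the spread model.

4. Preserve every positive diagnosis, with or without reads. Sequencing catches some diagnostic misses while being much less sensitive overall.

5. Compute the Spearman correlation between chlamydial read abundance and qPCR burden in infected women. It should be positive and moderate.

In a cohort like yours, most discordant women should confirm. Support for that is still sparse, so check your double-negative controls, and distrust the confirmation if they amplify about as often. Remember also that DNA does not establish viability.

You can then drop chlamydial reads from the predictors and compare the two models by cross-validation. Refit with the original labels to show how much your conclusions depend on the reclassification.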